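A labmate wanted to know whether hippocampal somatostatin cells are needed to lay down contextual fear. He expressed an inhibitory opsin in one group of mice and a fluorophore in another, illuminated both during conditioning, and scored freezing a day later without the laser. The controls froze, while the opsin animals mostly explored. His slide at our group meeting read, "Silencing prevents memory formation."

His test shows poor natural recall, which leaves formation an open question. Silencing these interneurons releases some principal cells from inhibition and probably favors their recruitment into the memory. Ordinary cues may then fail to reactivate those cells, although renewed silencing can.

The essential addition is to silence again in both the training context and a distinctly novel one. Somatostatin silencing can evoke freezing in a new place, but limited evidence suggests that some other manipulations restore it only where training occurred. Laboratories disagree, so he should establish what happens in his preparation.

1. Ideally, before conditioning, record three minutes without light and three with it to see whether silencing alone causes freezing.
2. Include opsin mice shocked without light. They can be added now and should show no rise under illumination.
3. About 24 hours after training, test the tethered mice without shocks, counterbalancing context order. Keep the laser-off recall test in the training context, either afterward or counterbalanced too.
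4. In each context, allow two unlit minutes for generalized freezing to settle. Illuminate for three minutes with the training fibers, wavelength, and power, then finish with two unlit minutes.
5. For every mouse and context, subtract percent freezing in the first period from percent freezing under light. Compare this with identically shocked and illuminated fluorophore controls. Plot 30-second bins, looking for onset within about a minute and a decline afterward.

A reversible, pairing-dependent rise in either place reveals a stored fear association, though the silencing itself could be its cue. A rise confined to the training context suggests that retrieval needs both state and place. That context requires caution, since natural recall can mask a rise and silencing can disrupt recall. Freezing without prior pairing suggests a direct behavioral effect. Poor recall everywhere, with verified silencing and controls that learned, would fit impaired formation or consolidation without proving it.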